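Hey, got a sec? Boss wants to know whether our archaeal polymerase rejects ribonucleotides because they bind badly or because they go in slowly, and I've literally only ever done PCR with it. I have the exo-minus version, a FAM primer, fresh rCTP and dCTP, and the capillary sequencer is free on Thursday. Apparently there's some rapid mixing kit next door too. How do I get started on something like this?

Measure single-nucleotide incorporation at several concentrations. Rate against concentration gives a midpoint (apparent Kd) and kpol (maximum insertion rate).

- Anneal your primer to a template with G next, followed by a different base.
- Premix enzyme and DNA, aiming for 200 and 20 nM final. Start with nucleotide plus equimolar extra magnesium in your usual buffer at 37 °C.
- On Thursday, try 30, 100, 300, 1000 and 3000 µM rCTP, quenching into excess EDTA between 10 seconds and 30 minutes.
- Dilute into formamide with a size standard, including an unextended control. Fit the fraction extended to exponentials, then the rates to a hyperbola.

dCTP will probably outrun your pipetting, so ask whether next door's kit is a quench-flow. Try 2 to 500 µM from 5 milliseconds to 5 seconds, at the same temperature.

Report the midpoints as Km values, since steps after binding can shift them. Before concluding that rCTP binds badly, measure binding separately, for example by fluorescence titration with a dideoxy primer.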